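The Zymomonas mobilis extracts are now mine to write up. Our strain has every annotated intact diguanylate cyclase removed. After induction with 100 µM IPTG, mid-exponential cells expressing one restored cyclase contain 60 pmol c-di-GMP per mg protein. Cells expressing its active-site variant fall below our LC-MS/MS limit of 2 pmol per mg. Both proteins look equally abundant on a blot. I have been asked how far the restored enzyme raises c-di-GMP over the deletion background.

First I must measure the deletion strain with empty vector. I will harvest it in mid-exponential phase with the same antibiotics and 100 µM IPTG, alongside both add-backs and empty-vector wild type.

Writing "at least thirtyfold" is tempting, but that only compares active with dead enzyme. Dead protein can make a nearly wild-type pool undetectable, however good the blot looks. Calling the empty-vector value E, the real rise is 60 − E, or 60/E-fold, provided the 60 repeats. If E is measurable, the variant lowered it at least E/2-fold. If E is also below 2, the thirtyfold bound stands for these conditions.

Measurable E would send me to cyclase pseudogenes, because a catalytic domain beyond a premature stop may still be translated. I would test candidates by expression, delete positives and compare with their immediate parent.

Neither effect is established across labs, so I will also check ours with a reporter at several growth stages. Today's draft can say only that the enzyme produces c-di-GMP and the baseline is undetermined.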